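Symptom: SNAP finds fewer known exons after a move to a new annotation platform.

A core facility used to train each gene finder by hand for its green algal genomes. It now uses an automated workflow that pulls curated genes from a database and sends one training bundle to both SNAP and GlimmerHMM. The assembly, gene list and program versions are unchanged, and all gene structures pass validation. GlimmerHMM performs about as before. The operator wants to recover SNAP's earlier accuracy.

Check how much flanking DNA the old and new exports include. Validation will miss a change here, because the exons and splice sites remain intact. Yet moving from 250 to 1,000 bases can cost SNAP up to roughly ten points of exon sensitivity and specificity while barely affecting GlimmerHMM. Flanks train the intergenic model, so altered composition or unannotated coding sequence could be responsible, although neither explanation has been tested.

To fix the problem, make flank length a separate setting for each program.

1. Withhold one chromosome's curated genes for the final test, and another group of genes for tuning.
2. Export the remaining genes three times, with 250, 500 and 1,000 bases on each side. Recalculate exon coordinates and verify that every bundle holds the same genes.
3. Train both programs on each bundle, leaving finer settings alone. Predict across the chromosomes that carry the tuning genes.
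4. Evaluate only from each tuning gene's start codon to its stop codon, because outside predictions may be uncurated genes. Count an exon as correct when both ends match. Sensitivity is correct exons over reference exons, and specificity is correct exons over predicted exons.
5. Pick each program's length by the measure you need, which here is exon accuracy. Steady whole-gene scores can conceal a large exon loss.
6. Give each program its own bundle unless one length suits both. If the platform accepts only one, favor the program that reacts more strongly to length, probably SNAP.
7. Resample the training genes and confirm the ranking, since a point or two may be noise. Then score the final test once. Rerun the comparison whenever the training set grows.

If you cannot compare lengths and the genome is compact, start SNAP at 250 bases. That value rests on limited evidence covering only 250 to 1,000 bases, and your alga may favor another.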